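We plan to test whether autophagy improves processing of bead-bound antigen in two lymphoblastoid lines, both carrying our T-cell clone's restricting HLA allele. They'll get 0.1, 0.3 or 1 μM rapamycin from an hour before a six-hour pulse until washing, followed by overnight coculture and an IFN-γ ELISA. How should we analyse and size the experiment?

HLA mismatch would be the first worry with two lines, but both have the right allele.

Less obviously, your measuring device is alive and within the treatment's reach, so its sensitivity may shift between conditions. People using luciferase sensors of DNA damage meet this when high peroxide doses extinguish the light despite real damage, perhaps through oxidation of the readout.

Your device is the coculture. On evidence from one laboratory, these rapamycin doses lower IFN-γ despite washing, even with minimal peptide, while viability, uptake and MHC-I look normal. Whether through weakened stimulation, carryover or something else, autophagy could wrongly appear to hinder processing.

Design for a net decrease. In each line, run beads and minimal peptide at every dose and with vehicle, at similar subsaturating responses. Take R as drug divided by vehicle, and test D = ln R(beads) − ln R(peptide). For 80% power at two-sided α = 0.05, use about 8(s/d)² + 2 independent experiments, where s is the pilot standard deviation of D and d is the effect sought. Claim altered processing only if D differs from zero and labelled-bead uptake doesn't account for it.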